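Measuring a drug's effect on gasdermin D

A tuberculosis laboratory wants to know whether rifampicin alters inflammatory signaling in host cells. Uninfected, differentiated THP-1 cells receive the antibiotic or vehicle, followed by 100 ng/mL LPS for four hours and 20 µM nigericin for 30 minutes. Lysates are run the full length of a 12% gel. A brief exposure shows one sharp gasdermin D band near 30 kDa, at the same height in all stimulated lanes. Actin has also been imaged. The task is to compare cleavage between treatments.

Measure the band by ordinary densitometry. Subtract local background on an unsaturated image, divide by actin in the same lane, and calculate relative cleavage as (band/actin with rifampicin) divided by (band/actin with vehicle). Repeat this for each independent experiment.

Band identity takes more work when THP-1 cells are infected with mycobacteria. Such cells can contain two gasdermin D fragments at 30–32 kDa, and neither approximate size nor detection by a second antibody shows which is the pore-forming one. An LPS plus nigericin lysate must then be run alongside, so that only the matching band is counted.

These cultures contain no bacteria, and their stimulus is the very treatment that defines the canonical fragment. The well-resolved blot also shows a single band. A separate reference would merely duplicate the vehicle lane, so the existing images are sufficient.

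A ratio below one indicates less cleaved gasdermin D in the drug-treated lysate. Any claim that rifampicin changes cell death requires its own measurement, such as LDH release.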